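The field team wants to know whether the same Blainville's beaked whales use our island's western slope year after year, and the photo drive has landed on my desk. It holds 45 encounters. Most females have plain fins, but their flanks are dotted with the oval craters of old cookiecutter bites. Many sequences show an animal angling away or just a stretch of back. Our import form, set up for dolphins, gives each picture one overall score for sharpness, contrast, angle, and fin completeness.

A quick pass through that form could make returning females look like one-time visitors. It would reject angled and finless pictures, yet those may hold the crater patterns that link years. Depressions can stand out more from a slant, probably because of shading.

So I'll retain anything with legible detail, distant shots included. After sorting by surfacing and animal, I'll pick the best picture of each body region from each side and angle.

I need two grades. The body grade is focus (1, 4, or 9, best to worst) plus contrast (1, 3, or 9). The fin grade takes that sum and adds angle (1, 2, or 9) and visibility (1 or 8). On either, 12 or more is poor. A flawless oblique shot thus gets 2 for scars and 12 for the fin, which is why the fin grade mustn't decide what I keep.

The angle advantage is only a qualitative observation from another species. I'll follow known craters through several surfacings to see where they stop being readable in ours.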